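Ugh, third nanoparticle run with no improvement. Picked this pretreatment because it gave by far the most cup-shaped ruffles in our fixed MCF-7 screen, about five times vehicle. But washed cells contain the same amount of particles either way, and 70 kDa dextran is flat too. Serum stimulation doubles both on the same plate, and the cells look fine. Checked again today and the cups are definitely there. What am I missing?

Your pretreatment is probably stalling cups rather than making more productive ones. The number in a fixed image depends on both how often cups form and how long they last, so a compound that blocks or slows closure can top that screen. Flat dextran argues against a particle-specific problem, and the serum response shows that the cells and assay can deliver an increase. I wouldn't run a fourth repeat as is.

The quickest direct test is to film vehicle, pretreated and serum-stimulated cells at 37°C, every 10 to 15 seconds for 20 to 30 minutes. Phase contrast or DIC will do, though a membrane marker helps. Count new cups, their lifetimes and the fraction that become vesicles, then confirm sealing with a 10 minute pulse of 70 kDa dextran at 0.5 to 1 mg/mL and a wash. Cups that linger or flatten without leaving labeled vesicles would settle it.

If they stall, try a few lower doses and a washout, adding particles as you remove the compound, since reversible stalling might release a burst of closure. Also try the compound together with serum. If it blunts the serum response, that suggests you have picked up an inhibitor.

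If the cups close normally, the next possibility is timing: the burst may end before you add particles, or the extra cargo may be recycled before you measure. Add cargo along with the compound and sample at 10, 30 and 60 minutes. An early advantage that disappears points to recycling or a plateau.

Otherwise, drop this hit and rescreen on dextran uptake per cell, with serum as the positive control and EIPA at 25 to 50 µM to check the route. Include compounds with unremarkable cup counts, because fast closure leaves few cups to see. Confirm the winners with your particles. Meanwhile, serum stimulation already gives you twofold, and EGF at 50 to 100 ng/mL after starvation is a defined alternative worth trying.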